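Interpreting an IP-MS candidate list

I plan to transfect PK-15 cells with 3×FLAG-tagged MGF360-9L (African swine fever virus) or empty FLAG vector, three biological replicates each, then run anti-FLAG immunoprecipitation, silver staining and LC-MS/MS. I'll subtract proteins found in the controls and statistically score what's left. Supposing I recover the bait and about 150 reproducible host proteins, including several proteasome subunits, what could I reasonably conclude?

Anti-FLAG pulldowns recover direct partners along with the complexes attached to them. Your replicated empty-vector controls account for most bead and antibody background, so what remains is largely bait-dependent. The proteasome subunits deserve thought, because overexpressed proteins often misfold and are sent for degradation, which an empty vector cannot mimic. That would affect why they associate with the bait, but they would still belong on a candidate list.

You could reasonably conclude that about 150 host proteins are candidate direct or indirect partners of tagged MGF360-9L in transfected PK-15 cells. The proteasome subunits suggest an association worth checking by reciprocal co-IP, without establishing that the viral protein regulates the proteasome.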